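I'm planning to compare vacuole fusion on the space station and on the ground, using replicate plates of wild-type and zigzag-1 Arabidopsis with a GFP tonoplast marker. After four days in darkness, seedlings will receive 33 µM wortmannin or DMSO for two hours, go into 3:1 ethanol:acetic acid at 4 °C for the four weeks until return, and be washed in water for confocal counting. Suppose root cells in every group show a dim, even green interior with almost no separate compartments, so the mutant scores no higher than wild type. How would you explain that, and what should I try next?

Because every group looks alike, including the DMSO-treated mutant that should have fragmented vacuoles, a shared processing step is the first suspect. Counting requires both fluorescent GFP and an intact tonoplast.

The fixative is 75% ethanol and roughly 4 M acetic acid. It crosses a root about 100 µm wide in seconds to minutes, denaturing GFP and extracting lipids without crosslinking anything. The tonoplast, under 10 nm thick, has no protection against this excess of solvent. Washing can reverse mild acid quenching but cannot rebuild membranes.

Fading during storage is secondary. Four weeks is about 40,000 minutes, whereas the damage probably takes only the first few, so earlier return would not help. Inactive wortmannin cannot explain the result either, since it would leave the mutant visibly fragmented.

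The even green interior is therefore most likely autofluorescence from extracted cells, and the counts say nothing about fusion. The next step is a ground comparison of live seedlings, the current fixative and buffered 3–4% formaldehyde near pH 7, including seedlings without GFP. Imaging should follow at one hour and after four weeks at 4 °C. Since aldehydes can also distort vacuoles, the flight protocol must be shown to preserve both mutant fragmentation and wortmannin-induced fusion.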